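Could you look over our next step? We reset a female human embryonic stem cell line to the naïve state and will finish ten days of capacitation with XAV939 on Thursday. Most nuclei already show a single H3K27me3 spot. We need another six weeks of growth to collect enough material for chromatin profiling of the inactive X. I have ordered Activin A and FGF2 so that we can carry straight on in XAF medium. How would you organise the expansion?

Expand in E8 instead. Continuing Wnt inhibition sounds protective, but the inactive X erodes faster in XAF, and little XIST may remain by your harvest. In E8, XIST tends to persist over that period. The reason is unknown, so do not blame XAV939 itself.

On Thursday, bank cells, save RNA and fix coverslips. Move the rest to E8 on Geltrex in 5% oxygen and feed daily. Compare XIST with baseline by quantitative PCR every few passages.

At baseline, three weeks and harvest, combine H3K27me3 staining with RNA-FISH for XIST and XACT. An XIST cloud overlapping an H3K27me3 domain marks an inactive X. Loss of both, with biallelic XACT, marks erosion. Biallelic XACT alone does not, because a newly inactivated X can retain it.

Harvest as soon as you can, and return to the bank if erosion keeps rising, since E8 neither prevents it indefinitely nor repairs it. The evidence for this choice is thin, so check it by scoring a spare well from the same batch grown in XAF.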